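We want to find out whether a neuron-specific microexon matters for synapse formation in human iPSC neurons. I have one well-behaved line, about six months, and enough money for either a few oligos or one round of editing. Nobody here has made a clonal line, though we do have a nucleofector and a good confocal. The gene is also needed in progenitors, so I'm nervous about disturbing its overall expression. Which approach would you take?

I'd use splice-switching oligos. Adding them after differentiation leaves the progenitors untouched, whereas a first clonal line could consume your six months.

Order three fully 2'-MOE phosphorothioate 18-mers (not gapmers, which degrade the transcript), covering each splice site and the upstream UGC enhancer motif if present, plus a scrambled control. Try 1, 3 and 10 µM straight in the medium, checking skipping by RT-PCR after a week. Microexon products differ little in size, so use polyacrylamide. If uptake is poor, nucleofect at replating.

Take the best two through synaptogenesis, topping up at feeds, and count synapsin/PSD-95 puncta blind across three differentiations. Confirm that total RNA and protein hold steady, especially if skipping shifts the frame.

If the oligos fail, a pooled two-guide Cas9 deletion avoids cloning, though it gives mixed genotypes.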